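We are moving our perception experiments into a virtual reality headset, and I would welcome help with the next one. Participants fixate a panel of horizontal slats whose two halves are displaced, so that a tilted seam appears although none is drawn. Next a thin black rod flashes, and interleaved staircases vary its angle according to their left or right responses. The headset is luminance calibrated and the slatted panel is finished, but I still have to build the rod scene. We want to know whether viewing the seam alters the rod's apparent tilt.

Most people would put the rod in an empty gray scene of the same average luminance. That removes the slats along with the seam, and a change of background can shrink an aftereffect until it looks absent. Dividing by a rod-to-rod effect measured on gray would not help, since only that reference keeps its background. Build the rod scene from your slatted panel instead.

1. Duplicate the panel, preserving its outline, distance and field luminance, and the slats' orientation, thickness, spacing and luminance. Remove the displacement so that the seam disappears. Position the continuous slats halfway between the adapting slat positions and draw the rod over them. This is the step that matters most.
2. Make a variant in which the slats do not touch the rod, to check whether crossings matter. For a rod 0.1° wide, clear a corridor about 0.5° wide. Vary the slat ends randomly by up to 0.3° so that they create no new edge.
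3. Prepare two comparison scenes at equal mean luminance, one plain gray and one with short vertical slats. Give both short-slat scenes the same total slat length, and jitter the vertical slats so that gaps cannot betray the rod's angle.
4. Run unadapted staircases in all four scenes, then counterbalanced adaptation blocks. Include rod-to-rod adaptation for reference.
5. Fit each participant's trials in each condition with P(clockwise) = 1/(1 + exp(−a(x − b))), where x is rod angle. Subtract that scene's unadapted b from its adapted b, which cancels any additive bias from the slats.
6. Contrast matched and mismatched scenes within participants. Look for a reduced slope a, which would mean that the slats make the rod harder to judge.

Expect transfer to stay well below the rod-to-rod effect. Keep the rod black unless you pilot alternatives. The evidence is limited and the mechanism unsettled, so use step 6 to learn how much the background matters in your headset.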